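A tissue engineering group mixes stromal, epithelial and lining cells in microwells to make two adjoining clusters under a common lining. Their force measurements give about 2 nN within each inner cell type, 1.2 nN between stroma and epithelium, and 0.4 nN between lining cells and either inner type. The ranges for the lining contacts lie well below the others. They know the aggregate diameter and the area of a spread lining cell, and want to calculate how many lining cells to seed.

Most people would divide the aggregate's surface area by the area one lining cell covers. That can mislead when coating cells bind an inner cluster more strongly than its intended neighbour does, because an ample dose can wrap that cluster alone. Reports of this in mouse embryoids vary between labs, so it needs checking in each system.

Here the required stromal–epithelial contact is about three times as strong as either competing lining contact. Lining cells should not displace it, and the ordinary calculation applies.

The inner cells cohere and join, leaving their shared exterior to be coated. A roughly spherical body of diameter D has area πD². If each lining cell covers area a, a monolayer needs N = πD²/a cells. For example, D = 60 µm and a = 400 µm² give about 28 cells.

Seed near the calculated number, allowing for cell loss and division, and bracket it with a lower and a higher dose. Image all three types to confirm inner contact and full coverage, and add lining cells if gaps remain.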